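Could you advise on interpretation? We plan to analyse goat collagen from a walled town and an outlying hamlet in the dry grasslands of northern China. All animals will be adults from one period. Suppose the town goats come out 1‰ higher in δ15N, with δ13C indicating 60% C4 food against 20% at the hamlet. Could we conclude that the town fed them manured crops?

Your groups would differ in the kind of food eaten as well as its possible treatment. When both affect a reading, the group with more of the incidental factor gets undeserved credit. Protein assays based on a probe's tumbling have this trouble: nucleic acids in a cell extract raise the signal, probably through viscosity, and imitate the target.

For you, C4 plants may supply the extra signal, so you could attribute manuring to people whose goats merely browsed different weeds.

In your region, wild C4 herbs average about 2.3‰ higher in δ15N than C3 herbs beside them, with species ranging over roughly 1–5‰. Multiplying 2.3‰ by your intake difference of 0.4 gives about 0.9‰. Subtracting that leaves just 0.1‰, so wild forage could explain the result, although crop fodder would remain possible.

Findings differ between laboratories, so check the offset in plants sharing unmanured sites, or from the slope of δ15N against C4 fraction in wild herbivores of the same period. Failing that, repeat the subtraction with 1–5‰, zero and a negative value, and report how far your conclusion depends on the choice.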